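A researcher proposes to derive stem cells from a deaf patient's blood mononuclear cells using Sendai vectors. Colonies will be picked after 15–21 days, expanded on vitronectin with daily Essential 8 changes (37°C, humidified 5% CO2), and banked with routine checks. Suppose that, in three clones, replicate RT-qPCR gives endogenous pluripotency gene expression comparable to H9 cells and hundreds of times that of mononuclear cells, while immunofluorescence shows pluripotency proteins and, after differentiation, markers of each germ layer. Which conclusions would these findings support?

Because the RT-qPCR measures endogenous transcripts, expression comparable to H9 and far above the starting cells means that the cells' own pluripotency genes have been reactivated. Immunofluorescence confirms that the proteins are made, and germ-layer markers after differentiation add functional evidence. Agreement among three clones makes a peculiarity of one colony unlikely.

Mycoplasma can go unnoticed during weeks of culture, but to overturn this reading it would have to switch on the pluripotency network in blood cells and enable them to form three germ layers. Infection tends to impair growth and differentiation, and routine banking checks normally include a test for it, so it is not a credible explanation.

The findings support the conclusion that the patient's cells were reprogrammed into three induced pluripotent stem cell clones, which resemble H9 in the markers tested and can form ectoderm, mesoderm and endoderm in vitro. With the banking checks passed, they are suitable starting material for investigating the patient's deafness.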